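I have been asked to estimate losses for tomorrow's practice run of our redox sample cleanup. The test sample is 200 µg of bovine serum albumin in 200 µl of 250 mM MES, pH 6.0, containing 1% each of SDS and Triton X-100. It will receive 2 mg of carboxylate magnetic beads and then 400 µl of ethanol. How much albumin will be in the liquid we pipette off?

My estimate is under 10%, or less than 20 µg. I could argue that most will stay dissolved, since albumin tolerates ethanol and its SDS coat repels the beads. But that tolerance belongs to folded albumin, and mine is denatured. In this procedure, SP3, ethanol probably loosens the detergent and aggregates the unfolded chains onto the beads, while the concentrated MES screens charge. I will therefore leave the pH at 6.0. To confirm, I will assay the liquid against standards in the same mixture, multiply concentration by volume, and divide by 200 µg.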